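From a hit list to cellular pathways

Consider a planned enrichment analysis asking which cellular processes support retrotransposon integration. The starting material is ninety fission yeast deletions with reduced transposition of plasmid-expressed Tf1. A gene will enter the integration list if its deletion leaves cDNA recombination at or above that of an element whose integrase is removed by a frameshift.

Most people would filter against the frameshift and run the enrichment, risking pathways that reflect other defects. In this Tf1 system, absent integrase leaves roughly half of recombination, but stable, inactive integrase leaves roughly two-thirds.

First assay wild type, frameshift and an active-site mutant together, using one reporter, at least three isolates each and four days of liquid induction. Count recombinants per viable cell, and filter against the active-site mutant if it is reproducibly higher. Immunoblot every candidate for Gag and integrase, remove those with either reduced at least twofold, and analyze the remainder.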